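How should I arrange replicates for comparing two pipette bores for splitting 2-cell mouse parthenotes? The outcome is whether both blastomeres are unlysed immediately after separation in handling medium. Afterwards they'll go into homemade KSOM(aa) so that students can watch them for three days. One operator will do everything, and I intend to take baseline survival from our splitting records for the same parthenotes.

**Best answer:** Combining two treatments can spoil a culture that tolerates either, and yours is a known example. Split mouse parthenotes can develop badly in KSOM(aa), for reasons unknown, even where intact parthenotes and split fertilized embryos thrive. Anyone counting blastocysts should first compare media, starting with SAGE 1-Step, on the parthenote halves.

For that to distort a result, though, culture must precede the measurement. Your students may see arrested embryos, but your scores will already be recorded.

Go ahead with an ordinary power calculation for two proportions, using your baseline. Randomize embryos between pipettes within each activation batch, repeat over several days, and count each pair once.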